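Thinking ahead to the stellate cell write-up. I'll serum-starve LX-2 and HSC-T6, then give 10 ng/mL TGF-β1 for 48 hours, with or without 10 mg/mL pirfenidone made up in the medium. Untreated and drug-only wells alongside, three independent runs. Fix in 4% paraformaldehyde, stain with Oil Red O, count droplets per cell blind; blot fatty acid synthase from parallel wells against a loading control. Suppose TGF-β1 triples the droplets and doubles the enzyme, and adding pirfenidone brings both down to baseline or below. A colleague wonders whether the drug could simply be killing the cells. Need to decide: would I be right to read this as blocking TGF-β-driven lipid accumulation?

Let's convert the dose first. Pirfenidone is about 185 g/mol, so 10 mg/mL is 54 mM. That is roughly ten times the few millimolar commonly used in culture and hundreds of times plasma levels. Dissolving it in medium avoids solvent toxicity, but still adds about 54 mOsm. That alone may be tolerable, but 48 hours with so much membrane-permeant drug is likely to injure serum-starved cells and suppress protein synthesis.

Would our measurements notice? Fixation and staining washes remove detached cells, leaving us to count droplets in stressed survivors. A loading control corrects for protein loaded, but cannot show that the cells were healthy. Drug-only wells would reveal gross loss if we looked for it, yet low readings there could also pass for suppression of basal lipogenesis. General toxicity could easily produce the whole reversal, including values below baseline.

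We therefore cannot read this as blocking TGF-β-driven accumulation, and toxicity or metabolic shutdown is the likelier explanation. We should titrate roughly 0.1 to 2 mg/mL, with and without TGF-β1, measuring cell number and death, including floating cells, alongside an osmotic control. The claim would hold if a dose that leaves cells healthy removes the induced rise while largely sparing baseline levels.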